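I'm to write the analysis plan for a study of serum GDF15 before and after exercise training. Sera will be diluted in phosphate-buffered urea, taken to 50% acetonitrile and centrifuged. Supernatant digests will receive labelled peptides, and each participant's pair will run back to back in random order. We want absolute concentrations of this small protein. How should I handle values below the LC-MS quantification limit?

Instrument drift would be most people's first concern, but adjacent, randomised pairs keep it from posing as a training effect.

What bothers me is that we'll describe whole serum using only what gets past a sorting step. If the sorting diverts the very thing we count, a low number partly describes the sorting. Heart attack statistics suffer from this: a country that bills emergency department deaths as outpatient visits drops them from its inpatient records and seems to have lower mortality.

Our missing records would be in the pellet. I'd be treating precipitated GDF15 as low circulating GDF15, and the quantifiable values would be understated too. The labelled peptides arrive too late to register the loss.

Whether it precipitates is something I have to look up. The evidence is qualitative and the mechanism unknown, but phosphate makes small proteins leave solution at lower acetonitrile percentages, so that no setting both clears albumin and keeps them. Water provides such a setting at 60–65%. Our 50% leaves extra albumin, and urea may help it stay dissolved while duplicating the solvent's unfolding job.

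I'll therefore ask for 100 µL of serum, 100 µL of pure water and 300 µL of acetonitrile, with no urea. We'll compare intact GDF15 spiked before and after precipitation, and establish the quantification limit on that preparation. Only then will I treat values below it as censored.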